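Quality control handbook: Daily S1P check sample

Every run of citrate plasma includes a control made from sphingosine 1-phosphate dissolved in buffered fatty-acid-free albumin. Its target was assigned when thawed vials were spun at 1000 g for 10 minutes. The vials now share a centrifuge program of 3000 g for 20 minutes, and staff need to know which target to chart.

1. Keep the existing target, because this control contains no cells and neither spin sediments albumin-bound S1P.
2. Apply the usual acceptance limits and investigate failures normally, since no shift is expected.
3. Reassess only when blood changes programs. There, prolonged hard spinning can nudge S1P upward, possibly from compacted red cells, so a moderate spin may read lower once counts confirm platelet clearance. Experience varies between laboratories, so check any such change using divided blood samples.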